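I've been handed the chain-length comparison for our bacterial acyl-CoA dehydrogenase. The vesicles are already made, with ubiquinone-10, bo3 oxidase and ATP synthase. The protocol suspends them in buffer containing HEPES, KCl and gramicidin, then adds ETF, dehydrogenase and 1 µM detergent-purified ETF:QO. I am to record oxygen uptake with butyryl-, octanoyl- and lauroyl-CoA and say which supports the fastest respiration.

A hasty result would understate ATP output if I were measuring that, because ETF:QO added to finished vesicles can impair coupling from about 0.5 µM. For that job I would incorporate it alongside the other membrane enzymes before removing detergent. But my buffer contains gramicidin, so these vesicles are already uncoupled, and I only need electron transfer, which direct addition supports. I'll use the existing batch and add ETF:QO as written. Then I'll subtract each substrate-free baseline and rank the three substrates by their initial oxygen uptake rates.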